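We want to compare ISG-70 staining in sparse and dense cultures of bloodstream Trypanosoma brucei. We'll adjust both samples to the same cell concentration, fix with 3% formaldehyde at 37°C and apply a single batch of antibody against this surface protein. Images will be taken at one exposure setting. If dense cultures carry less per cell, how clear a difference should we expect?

Unequal antibody supply per cell would be the common objection, but matching the concentrations deals with that. What catches my eye is that you are reading quantity from binding on a crowded, chemically fixed surface. Brightness then depends on how many sites are uncovered. The immune receptor Siglec-1 illustrates this, since removing the surrounding sugars raises staining by one antibody as though the cell had made more receptor.

For ISG-70, the surroundings are the variant surface glycoprotein coat. Expect both samples to sit near background, with any real difference lost. The protein is undetectable after fixation at 37°C, most likely because the coat is cross-linked over it, and Triton won't bring it back.

Chill each culture at harvest with five volumes of ice-cold PBS containing 10 mM glucose and 40 mM sucrose. Wash at 4°C and match the concentrations in cold buffer. Then add an equal volume of ice-cold 6% paraformaldehyde, keeping both tubes at 0°C for 10 minutes.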